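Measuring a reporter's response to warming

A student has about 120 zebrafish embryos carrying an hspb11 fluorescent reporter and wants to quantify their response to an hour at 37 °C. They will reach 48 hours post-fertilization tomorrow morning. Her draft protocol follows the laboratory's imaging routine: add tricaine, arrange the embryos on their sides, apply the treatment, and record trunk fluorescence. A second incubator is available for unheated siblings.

The order of operations must change so that embryos are heated without anesthetic and immobilized only for imaging. Although hspb11 is named as a heat shock gene, its reporter appears to respond to the muscle hyperactivity caused by mild warming. Ordinary tricaine, even if present for only the heating hour, leaves heated embryos looking like controls.

1. Divide the embryos into four groups of 20–30. Two receive plain medium, and two receive about 640 μM tricaine during treatment. The plain pair measures induction, while the tricaine pair tests whether it depends on activity.
2. If individuals must be tracked, place them in small wells with room to move.
3. Hold one group from each pair at 37 °C for one hour, leaving its partner at the rearing temperature.
4. Watch the unanesthetized embryos and confirm that the warm ones twitch or move more.
5. Return all groups to fresh, drug-free medium at the rearing temperature for 4–5 hours.
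6. Immobilize the embryos, orient them alike, and measure trunk fluorescence at fixed settings. Muscle and notochord may share one measurement region.
7. For each pair, calculate fold induction = mean heated fluorescence / mean unheated fluorescence. Expect a value above one in plain medium and close to one in tricaine.
8. If injury is of interest, examine birefringence under polarized light. Fluorescence is no substitute, because brief heat can induce the reporter without visible damage, and prolonged tricaine can reduce birefringence without inducing it.

A muscle calcium indicator can confirm hyperactivity in unanesthetized embryos, which should show taller or more frequent spikes.

The basis for this procedure is narrow, covering one line, one anesthetic and one heating regimen. It leaves open a role for Hsf1 and other actions of tricaine, so mechanistic claims require a second way of paralyzing the embryos. Repeat all four groups before assuming the same of stronger heat, later imaging or other promoters, including hsp70.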